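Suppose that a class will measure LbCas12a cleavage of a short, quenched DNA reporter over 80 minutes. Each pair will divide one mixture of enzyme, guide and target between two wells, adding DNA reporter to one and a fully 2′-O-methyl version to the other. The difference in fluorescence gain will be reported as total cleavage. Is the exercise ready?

Variation between students' mixtures might seem the main risk, but each comparison draws on a single mixture. The weaker point is that a chemical obstacle substitutes for removing the activity. Such obstacles often leak, and sensitive measurements register the leak. Retinal neurons, for example, can keep responding to light under drugs meant to silence their input, probably because some receptors remain unblocked.

Here the obstacle is the modified sugar. Any cleavage despite it will be subtracted, so students will underestimate the total.

Activated LbCas12a can cut fully 2′-O-methyl reporters, as it can phosphorothioate ones. Complete protection takes locked nucleic acid (LNA) at every nucleotide. Because findings are not uniform across laboratories, the instructor should first run the planned control, full LNA and plain DNA at 200 nM for two hours, with and without target. Give the class a control that stays within noise of its no-target well while DNA rises strongly.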